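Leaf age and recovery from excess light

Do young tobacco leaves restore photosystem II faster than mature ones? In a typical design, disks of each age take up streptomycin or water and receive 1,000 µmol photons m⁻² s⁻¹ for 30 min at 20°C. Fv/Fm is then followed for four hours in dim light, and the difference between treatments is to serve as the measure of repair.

This design also needs pigment measurements. In detached tobacco leaves, streptomycin slows zeaxanthin epoxidation after moderate stress, even when Fv/Fm matches controls, and largely stops it after severe stress. At each reading, freeze disks from both treatments and quantify zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) by HPLC. The de-epoxidation state is 100 × (Z + 0.5A)/(V + A + Z). Expect treated disks to stand roughly ten percentage points above controls at four hours. For any age class showing an excess, report zeaxanthin retention as a confound of the repair estimate.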